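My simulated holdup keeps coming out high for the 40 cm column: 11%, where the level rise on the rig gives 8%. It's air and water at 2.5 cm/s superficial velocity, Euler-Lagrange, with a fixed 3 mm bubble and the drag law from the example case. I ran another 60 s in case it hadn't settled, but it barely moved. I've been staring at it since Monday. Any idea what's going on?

My best bet is that the model has too little large-scale circulation. Superficial velocity divided by holdup gives the mean gas velocity, which is 0.23 m/s in your simulation and 0.31 m/s on the rig. The first is about the rise speed of a lone 3 mm bubble in tap water, so your gas behaves as if the liquid were still. In a real 40 cm column, it gathers in the middle and rides the upflow.

Plot time-averaged holdup and axial liquid velocity against radius from the run you have. You should see a central gas peak, upflow of a few tenths of a metre per second, and downflow at the walls. If the profiles are flat or the gas hugs the wall, confirm that two-way coupling is on. If you use parcels, check that they pass their full force to the liquid. M-Star's default third-law coupling exponent of 0.5 makes 50 bubbles push like seven, so set it to 1 and check that the surface stays stable. Then try zero lift, since a positive coefficient pushes bubbles outwards. Match the real sparger too, because injecting over the whole base suppresses circulation.

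If the circulation looks healthy, suspect the drag law. Release one bubble in still liquid, which takes minutes, and look for roughly 0.23 to 0.27 m/s. If it's slower, switch to Tomiyama for slightly contaminated water. Also try removing any hindered-swarm correction inherited from the example, which that test won't reveal.

Bubble size comes third. Rise speed is nearly flat from 3 to 8 mm, so a small change won't close the gap. However, bubbles above about 6 mm migrate inwards and strengthen the circulation. Film the rig against a ruler, and if you see many of those, use the measured distribution with Tomiyama lift.

Before rerunning, check that both holdups are gas volume divided by aerated volume, which can account for about one point, and that bubbles are removed at the surface instead of collecting there and being counted.

If a gap remains, scale the drag to match at this air rate, report it as a calibration, and test it at a second rate.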